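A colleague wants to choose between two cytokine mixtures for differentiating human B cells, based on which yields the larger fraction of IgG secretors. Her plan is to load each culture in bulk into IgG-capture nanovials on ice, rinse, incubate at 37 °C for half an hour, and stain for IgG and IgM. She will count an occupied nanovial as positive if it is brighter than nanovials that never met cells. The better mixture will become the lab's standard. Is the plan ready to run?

The plan needs a change at loading and a different reference. With cultured human B cells, cold loading still leaves false IgG signal on nanovials holding IgM-positive cells. Nanovials that never met cells miss that background, so her threshold could count non-secretors as secretors and distort the choice of mixture. Extra rinsing is no answer, because ordinary washes do not remove captured IgG.

For each culture, she should suspend 244,000 cells in 50 µL and add 5 µL of soluble anti-IgG to reach 25 µg/mL before any nanovials are present. Without washing, she should mix in about 1.4 nanovials per cell on ice, add 1 mL of biotin-free medium, and leave the tube undisturbed on ice for an hour. Two 1 mL rinses with wash buffer on a strainer then remove loose cells and blocker, which could compete for secreted IgG during warming. Her half hour at 37 °C, in blocker-free medium, can stay.

Blocking lowers the background without abolishing it. She should score each culture against its own IgM-positive cells and choose the mixture from those fractions.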